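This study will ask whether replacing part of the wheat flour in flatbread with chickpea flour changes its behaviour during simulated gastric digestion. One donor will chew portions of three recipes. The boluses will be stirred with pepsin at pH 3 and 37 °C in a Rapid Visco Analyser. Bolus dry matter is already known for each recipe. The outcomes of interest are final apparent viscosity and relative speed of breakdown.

Only runs made in a baffled cup will enter the analysis, because a smooth wall can allow a cohesive bolus to circle with the paddle unmixed. Three plastic strips measuring 1 × 1 × 50 mm will be mounted vertically on the wall at 120° intervals. With the standard paddle retained, they provide stationary edges at about 1 mm clearance.

Experience with this arrangement is limited to cereal foods, so a pilot will confirm free rotation, secure attachment in warm acid and the absence of a riding lump. Speed, initially 120 rpm, and geometry will then be fixed. Each recipe will run in triplicate, in random order, at 12.5% solids for 120 minutes, with one reading per second.

The primary outcome will be the final baseline viscosity, interpreted comparatively because the calibrated geometry has changed. The secondary outcome will be the time at which spikes cease in the raw trace. Spikes probably reflect trapped fragments and will not be converted into sizes or counts. Same-day wet sieving of bicarbonate-neutralised digests will check breakdown independently.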